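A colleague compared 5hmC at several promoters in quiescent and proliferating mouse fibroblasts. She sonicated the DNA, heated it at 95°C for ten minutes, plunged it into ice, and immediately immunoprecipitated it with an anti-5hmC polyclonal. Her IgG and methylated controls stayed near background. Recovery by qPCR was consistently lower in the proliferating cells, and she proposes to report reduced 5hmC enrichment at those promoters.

In duplex DNA, each CpG hmC faces a partner cytosine that can influence antibody binding. A polyclonal may bind hmC/mC and hmC/hmC but barely bind hmC/C even at high concentration, and a clean methylated control would not reveal it. That could matter in dividing cells, where replication creates hmC/C. Here, however, she heated and snap-cooled the fragments before adding antibody, so the strands were apart and no partner remained to bias capture. Her usual reading is sound. She should report percent input beside the IgG values and describe the reduced enrichment as proposed.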